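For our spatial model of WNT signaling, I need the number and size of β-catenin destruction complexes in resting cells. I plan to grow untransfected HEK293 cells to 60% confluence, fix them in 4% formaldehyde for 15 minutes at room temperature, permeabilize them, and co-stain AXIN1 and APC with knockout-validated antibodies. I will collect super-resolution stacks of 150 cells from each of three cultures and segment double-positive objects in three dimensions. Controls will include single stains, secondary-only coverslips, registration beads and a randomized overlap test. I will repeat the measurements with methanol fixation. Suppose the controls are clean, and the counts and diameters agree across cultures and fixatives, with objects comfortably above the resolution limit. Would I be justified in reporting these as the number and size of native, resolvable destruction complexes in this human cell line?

Those results would settle a good deal. Knockout validation and secondary-only coverslips make stray antibody binding unlikely, single stains cover bleed-through, and the beads and randomization deal with misalignment and chance overlap. Formaldehyde and methanol work so differently that they would hardly create matching artefacts, and your objects are large enough that blur should not dominate their diameters. I would believe that AXIN1 and APC really sit together in bodies of that size.

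Are those bodies destruction complexes, though? Any compartment that collects both proteins will be double-positive, whether or not it processes β-catenin. Leaving the cells untransfected avoids the condensates produced by excess AXIN1, but HEK293 cells already make foreign proteins. The line was transformed with adenovirus DNA and expresses E1A and E1B. Its E1B-55K protein accumulates in cytoplasmic bodies that sequester host proteins, including p53. Its binding partners also include WTX, or AMER1, which associates with APC and AXIN1, so there is a specific route by which both your markers could be drawn in. Reports of such AXIN1/APC bodies in HEK293 are mixed across labs, however.

If that happens, every control you list still passes. The proteins are truly present, the bodies exist before fixation, and every culture inherits the same viral genes. Your segmentation would favour these large, bright objects, while smaller working complexes might go uncounted. The model would then take the dimensions of a viral protein deposit and concentrate β-catenin destruction in a few large sinks that may destroy nothing. Restricting the claim to this cell line would not help, because the objects would still be misidentified.

I can't tell what fraction of your objects this would explain, but it could be most of them, so I would not yet call them native destruction complexes. Before collecting the full set, add an E1B-55K co-stain, and run your AXIN1 and APC staining in a human line with intact WNT regulation and no adenoviral genes, such as RPE-1. If the objects lack E1B-55K and similar ones appear there, go ahead with your interpretation. Any that contain it should stay out of the model's counts and sizes.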